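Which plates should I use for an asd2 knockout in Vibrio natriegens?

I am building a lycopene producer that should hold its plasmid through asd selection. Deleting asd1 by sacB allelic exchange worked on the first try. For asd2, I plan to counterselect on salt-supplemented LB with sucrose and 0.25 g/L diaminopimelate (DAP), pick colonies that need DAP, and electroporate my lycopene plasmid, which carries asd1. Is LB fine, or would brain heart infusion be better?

Electroporate the lycopene plasmid now, while asd2 is still on the chromosome. That matters far more than the medium. Unlike *E. coli*, *V. natriegens* does not appear to be rescued by DAP once it stops making its own, so expect your current plan to return colonies that kept asd2. Richer plates are unlikely to change that. The first knockout was easy because asd2 covered for it.

Check that the plasmid expresses asd1 constitutively, contains neither deletion arm, and has an origin and temporary marker compatible with your exchange vector. Select for it throughout integration and counterselection. Your LB with salts should do, without DAP.

Drop the screen for DAP dependence, because the mutants you want will be complemented. Use PCR primers outside the arms, sequence the products, and confirm that both chromosomal genes and the exchange vector are gone. Then test retention without antibiotics over a full fermentation's generations.

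The suspected uptake defect has not been measured, nor this workaround validated here. You can check by taking an empty-vector strain through the same deletion on DAP.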